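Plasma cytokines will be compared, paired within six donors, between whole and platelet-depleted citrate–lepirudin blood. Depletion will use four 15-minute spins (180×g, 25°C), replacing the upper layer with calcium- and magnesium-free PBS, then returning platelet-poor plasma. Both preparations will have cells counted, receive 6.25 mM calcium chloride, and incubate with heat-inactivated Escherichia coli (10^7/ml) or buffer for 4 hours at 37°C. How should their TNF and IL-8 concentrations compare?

Only the depleted blood goes through an hour of centrifugation, so we considered whether handling could alter its leukocytes enough to pass for a platelet effect. The conditions are mild: 180×g is gentler than routine cell washing, the temperature stays at 25°C, and the cells remain among red cells throughout. Citrate and PBS without divalent cations limit activation, and plasma and calcium are restored before stimulation. Such treatment is unlikely to change the response greatly to a stimulus as strong as 10^7 E. coli per ml. Appreciable activation would also show as raised cytokines, particularly IL-8, in the depleted buffer samples.

We therefore expect low TNF and IL-8 with buffer and large increases with E. coli in both preparations, reaching broadly similar concentrations. Monocytes make most of the TNF, and monocytes and neutrophils make most of the IL-8. Platelets are a negligible source of either and are not needed for bacterial recognition. They can modulate leukocyte output, but lepirudin blocks thrombin, a major route to their activation, so any shift should be modest beside the induction itself.

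Cell counts will confirm platelet removal and leukocyte recovery. For each donor, we will subtract the matching buffer value and calculate the depleted-to-whole ratio, reporting the geometric mean and confidence interval. Ratios near one will indicate largely platelet-independent release. Consistently lower ratios will suggest that platelets enhance release, and higher ratios that they restrain it.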